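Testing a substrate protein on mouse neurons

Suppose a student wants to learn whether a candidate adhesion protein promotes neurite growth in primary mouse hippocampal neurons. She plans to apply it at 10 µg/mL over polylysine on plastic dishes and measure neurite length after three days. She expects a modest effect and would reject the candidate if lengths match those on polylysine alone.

Equal lengths cannot establish inactivity. In sparse chick sensory cultures, the adhesion protein ALCAM gives no longer axons than bare glass does, yet supports growth when tethered on a nonstick background. Similar behavior in mouse neurons would wrongly eliminate her candidate.

Because laboratories' findings differ, she should compare bare plastic, polylysine alone, a laminin positive control, and doses reaching well below 1 µg/mL. If the blanks match or beat the candidate and dose matters little, she should confirm binding. Before rejecting it, she should then try tethering it on a blocked surface whose protein-free control stays empty.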